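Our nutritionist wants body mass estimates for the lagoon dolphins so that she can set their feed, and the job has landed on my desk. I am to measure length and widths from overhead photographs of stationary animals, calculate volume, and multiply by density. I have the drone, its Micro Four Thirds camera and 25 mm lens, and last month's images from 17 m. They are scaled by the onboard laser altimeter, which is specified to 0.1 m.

The usual choice is to fly low for a clean outline, but that magnifies the effect of a wrong height. Tilt and stray readings off water can produce an effective error near 0.35 m, or 2% at 17 m. Every dimension shares that scale error, so volume triples it to about 6%. At 45 m, the same contribution is a little over 2%.

I will therefore begin at 45 m, where lengths should be at least twice as precise with little change in average accuracy. These figures rest on few animals, so I will check them on a measured, dolphin-shaped float, using separate hovers at several heights. First I need to calibrate the lens, correct our fixed laser for tilt and smooth spikes from its log.

From the relative scatter I will fit CV² = (s/H)² + (kpH/(fL))² + c² for height error s and constant variation c. Here H is height, k is pixel error from repeated marking, p is pixel pitch, f is focal length and L is length, with distances in metres. I will fly near √(Lfs/(kp)), within permitted and tested heights. Widths span fewer pixels, so I must check their repeatability too.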